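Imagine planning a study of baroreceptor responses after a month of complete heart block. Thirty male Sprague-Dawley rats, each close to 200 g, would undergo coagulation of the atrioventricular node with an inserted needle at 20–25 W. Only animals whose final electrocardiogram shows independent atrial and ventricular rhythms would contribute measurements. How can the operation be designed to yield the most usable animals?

A usable recording arises only when a rat survives and its block persists. For N operations, survival fraction s and four-week block fraction b among survivors, the yield is N × s × b.

Inserting a needle aims to raise b by reaching the buried node. In these rats at 20–25 W, however, it often sticks and causes fatal bleeding, cutting s. Even perfect block among survivors cannot recover that loss.

Since durable block is achievable from the surface, penetration can be dropped. Width then constrains s, because a 2.0 mm tip usually meets the aorta and causes fatal hemorrhage.

This leads to a polished, blunt 0.8 mm tip, resting between the aortic root and adjacent fat pad without touching the vessel. Coagulate at 20 W for 5 seconds or 25 W for 3. Survival is then roughly nine in ten, and most animals have four-week block.

These fractions depend on the laboratory, and needles give good yields in some. Estimate yours in a small approved pilot, recording first-hour bleeding deaths and four-week block over all operations. Adopt the electrode if the first is low and the second high.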